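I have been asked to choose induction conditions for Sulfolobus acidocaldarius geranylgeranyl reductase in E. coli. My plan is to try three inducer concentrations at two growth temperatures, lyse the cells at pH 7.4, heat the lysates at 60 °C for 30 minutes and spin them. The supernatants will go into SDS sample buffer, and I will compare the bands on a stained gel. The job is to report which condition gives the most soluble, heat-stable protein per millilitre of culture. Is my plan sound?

A band on this gel comes from protein that was expressed, released by lysis and left in solution after heating. Most E. coli proteins unfold and pellet during that treatment, while the thermostable reductase stays in the supernatant. Band intensity therefore tracks the quantity I have been asked to report, provided that I load comparable amounts.

I do remember a warning about this enzyme. Heated preparations largely precipitate when they are brought to pH 5.5 for an activity assay. That rests on a passing observation, and nobody knows whether the heating itself is responsible. For an assay at that pH, I would use unheated metal-affinity purification.

But where do my samples go? They pass straight from pH 7.4 into SDS sample buffer, and the gel is the final measurement. They never meet the acidic assay mixture, so the problem cannot affect my comparison. The work is routine.

1. I will grow replicate cultures for each condition, along with an empty-vector control to help identify the reductase band.
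2. I will record the cell densities and harvest equal culture volumes, since the question concerns yield per millilitre.
3. I will lyse each pellet in the same volume of pH 7.4 buffer and save a little whole lysate. That lets me tell poor expression from poor recovery.
4. I will heat the rest at 60 °C for 30 minutes, cool it and centrifuge it.
5. I will mix equal volumes of supernatant with sample buffer and run them beside the whole lysates and a size marker.
6. I will stain the gel and compare band intensities, diluting and rerunning any lanes that are overloaded.

Heat enrichment is cheap and well suited to an expression gel. I will go ahead as planned and recommend the condition that consistently gives the strongest reductase band in the supernatant.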